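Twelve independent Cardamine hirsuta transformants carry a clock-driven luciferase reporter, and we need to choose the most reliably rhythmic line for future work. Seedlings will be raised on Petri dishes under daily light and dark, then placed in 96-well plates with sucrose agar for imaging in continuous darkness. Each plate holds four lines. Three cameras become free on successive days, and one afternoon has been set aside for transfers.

The single transfer session will be replaced by three. Sowing will be staggered to equalize age, and each plate will be filled shortly before the dusk at which its imaging starts. Every line will appear on every plate.

Under the original schedule, some plates would sit through extra light/dark cycles. In Arabidopsis, such waiting can make rhythms fade faster, fail fitting more often and peak around an hour later per cycle. We could therefore reject a good line merely for being imaged last. The cause is unknown, and Cardamine may behave differently. Before permitting any waiting, we will examine damping, phase and failures in one line held in wells for zero to three cycles and imaged at equal age.

Ranking will use FFT nonlinear least squares fits to a common interval of three or more cycles. Each unfitted seedling will receive a relative amplitude error of 1 before line means are calculated, and the lowest mean will rank first. Otherwise, a line with a few excellent traces and many flat ones could win. Failure percentages will accompany the ranking.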